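When does gentle handling hide a target? Lipid-anchored proteins are identified partly by their movement into detergent. When aggregated, some stay in water and seem unanchored, probably because the lipid is buried. Unfolding them with guanidine sends nearly all into the detergent.

In Pseudomonas biofilms, RNA bound to extracellular DNA fibres gives little signal with fluorescent probes until light digestion of the DNA lets them in. In each case, the intact sample conceals what the test needs.

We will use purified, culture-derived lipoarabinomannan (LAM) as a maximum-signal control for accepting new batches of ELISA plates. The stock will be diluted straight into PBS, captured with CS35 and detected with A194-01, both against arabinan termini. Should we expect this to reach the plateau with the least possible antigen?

Here too, recognition depends on an untreated molecule, and any covered sites must be made up for with extra material. Esters such as succinate probably screen the termini, as DNA screens RNA. With this pair, expect native LAM to need about 8 to 10 times the concentration that deacylated LAM does, wasting stock.

Like digestion, deacylation sacrifices something, namely the fatty acids that probably hold LAM on plastic. Antibody capture leaves no net penalty.

1. Mix stock with an equal volume of 0.5 N NaOH.
2. Try two hours at 37 °C, then neutralize and desalt.
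3. Titrate beside native LAM on CS35-coated wells, matching recovered carbohydrate, and choose a control concentration on the treated plateau.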